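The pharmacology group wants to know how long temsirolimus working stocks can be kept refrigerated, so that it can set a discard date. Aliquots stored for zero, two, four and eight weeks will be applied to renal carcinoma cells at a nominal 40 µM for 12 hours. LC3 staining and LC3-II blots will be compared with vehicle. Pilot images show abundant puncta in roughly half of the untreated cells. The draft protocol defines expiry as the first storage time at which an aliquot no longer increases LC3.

The expiry rule will be suspended until fresh, trusted drug has shown the direction of response. In cells with this much basal autophagy, mTOR inhibition can clear autophagosomes faster than it adds them. Fresh drug could then lower LC3 while degraded drug leaves it high, and the draft rule would declare expiry on day zero. Support for this fall is limited to one line at a high dose, so we will check it locally.

Three independent reference runs, at fixed density and in the same medium, will set ranges for the treated-to-vehicle ratios of punctate fraction and LC3-II/actin. Every aliquot and vehicle will be tested with and without 40 µM chloroquine, with viability monitored. Runs require a working reference and accumulation with chloroquine alone.

If the reference lowers LC3, an aliquot remains active when both ratios fall within range, chloroquine prevents the decrease, and phospho-S6 is lost without chloroquine. Because a saturating dose can hide partial degradation, the discard date will also require a phospho-S6 dilution series comparable to that of fresh drug.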